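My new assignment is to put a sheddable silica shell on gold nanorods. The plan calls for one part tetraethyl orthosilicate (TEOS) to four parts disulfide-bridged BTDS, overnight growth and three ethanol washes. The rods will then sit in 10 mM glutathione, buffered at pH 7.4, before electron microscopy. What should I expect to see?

Glutathione can acidify a sample enough to stall disulfide exchange, but ours is held at pH 7.4.

What catches my eye is that two monomers share a pot, and only one brings the property we want. A growing network takes up whatever reacts soonest, which needn't be whatever is most plentiful.

If TEOS encloses the gold before much BTDS joins in, I'll see persistent shells and be tempted to blame the reduction. DNA origami crystals can stay protected even with BTDS in fivefold excess, probably for this reason. But findings vary among labs, and nanoparticle syntheses may behave differently, so I can only say that shedding is uncertain.

The practical point is that a small share of TEOS can make a shell permanent, and the remedy on origami is to replace it completely. That takes more material and patience: individual origami need a 125-fold excess of BTDS over nucleobases for four days, against 15-fold and six hours for TEOS. Those figures won't transfer directly to gold, so I'll raise the dose and time of BTDS alone until I get continuous shells. Then I'll image those, the blend and a TEOS-only control, each with and without glutathione, and keep the blend only if reduction really opens it.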